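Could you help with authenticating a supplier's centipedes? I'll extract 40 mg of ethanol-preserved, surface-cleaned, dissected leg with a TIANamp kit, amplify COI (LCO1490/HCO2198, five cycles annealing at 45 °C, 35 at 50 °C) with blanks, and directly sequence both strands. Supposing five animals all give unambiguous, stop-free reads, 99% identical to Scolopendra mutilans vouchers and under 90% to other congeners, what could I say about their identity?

I'll follow the DNA from the leg. Dissection leaves gut contents behind, and cleaning removes most surface material, so 40 mg should yield overwhelmingly centipede DNA. Could permissive annealing favour a trace contaminant? It could if the primers matched the centipede poorly, but I would then expect mixed traces or an unrelated organism. A false Scolopendra match would need Scolopendra DNA to overwhelm all five extracts while sparing the blanks, which seems very unlikely.

Could the product be a nuclear copy of COI? Mitochondrial templates greatly outnumber those in muscle, and clean, stop-free reads on both strands at 99% identity leave little reason to suspect one.

At the final comparison, I get roughly seven differences across 658 bases from the vouchers, against more than 65 from other congeners. That gap is far beyond sequencing error.

With clean blanks, I would confidently identify all five as Scolopendra mutilans, also listed as S. subspinipes mutilans, and report the voucher accessions and identities. That supports the supplier's label for the animals sampled.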